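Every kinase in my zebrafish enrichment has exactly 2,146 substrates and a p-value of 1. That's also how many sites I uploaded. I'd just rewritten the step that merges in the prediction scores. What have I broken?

Your merge is almost certainly assigning every site to every kinase. Each substrate set then equals the background, so a Fisher or hypergeometric test has to return 1.

Most likely, the rewrite lost the score filter. Many predictors report a score for every kinase and site, and those rows only become substrate assignments after a cutoff. Restore your previous threshold and check that the filtered table is the one passed on. Check the scale too, since a cutoff of 0.9 passes nearly everything on percentiles running from 0 to 100.

Next, you may be counting rows that failed the filter. Masking low scores with NA or zero, or left joining onto a full grid of kinases and sites, leaves all the rows in place. Drop them before building the sets.

Otherwise, the join itself is pairing everything, through a cross join or a key such as species that is identical throughout. Join explicitly on protein accession, residue and position. If you mapped to human orthologues, carry the original zebrafish site ID through and join on that, because positions shift.

To tell these apart, pull out one kinase's rows just before the test. Varied scores that include poor ones mean a missing filter, while mostly NAs or zeros mean you are counting rejected pairs. Scores that disagree with the raw prediction file for those sites point to the join. If it is still unclear, run twenty sites through the old and new code, or bypass the merge by building each set directly from the filtered predictions.

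Once it is fixed, set sizes should vary between kinases, and ERK and CDK substrates should mostly have proline at +1. Add an assertion that no set equals the whole background. Also check that your foreground is the regulated subset and your background is all quantified sites, because using the same 2,146 for both will still give p-values of 1.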